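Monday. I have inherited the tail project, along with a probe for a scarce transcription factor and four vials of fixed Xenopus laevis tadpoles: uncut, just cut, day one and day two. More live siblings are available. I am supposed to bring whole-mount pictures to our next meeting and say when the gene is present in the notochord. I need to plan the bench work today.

My default would be to treat all four vials alike and stop the colour when the best one looks good, but that would let the easiest specimen set the conditions. Reagents get into a notochord readily through a fresh cut. By day one, epithelium has covered it, and uncut animals never had an opening. I could get a convincing off, on, off sequence from a gene that never changes.

So the healed stumps have to decide my protocol. I will pilot on spare ones, starting with proteinase K at 10 µg/mL and room temperature, and adjust both until the notochord stains without my losing the blastema or wound epithelium.

For days one and two, I will digest for 15 minutes, allow 10 minutes for every wash in PBS with 0.2% Tween, and leave the tails in BM Purple with levamisole for about 24 hours. That means booking an extra day. I must not call them negative because they are white on the first afternoon. If matched sense tails start darkening, I will shorten development.

Just-cut tails on our normal protocol will be my positive control. A few will also get the long version for comparison, even if they saturate.

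What would tell me that the probe never got in? A sense control cannot. I will take some of the fixed uncut animals and cut their tails now. Fixed cells cannot respond to injury, so antisense-specific colour in those opened notochords means the RNA was already there.

Any apparent rise or fall needs hybridization on sections, or a reporter. Slicing my stained specimens would be too late.

The timings come from qualitative work on only two related genes, with all three steps lengthened together, so I cannot tell which is dispensable. I will keep all three and report where I detect transcript, without ranking days by darkness.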